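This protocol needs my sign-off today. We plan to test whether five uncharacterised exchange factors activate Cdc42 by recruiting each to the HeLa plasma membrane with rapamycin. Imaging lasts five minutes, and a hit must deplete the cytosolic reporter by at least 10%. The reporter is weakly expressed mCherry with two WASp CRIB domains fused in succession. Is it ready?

A fixed threshold presumes plenty of reporter waiting to move, and this one contains a direct repeat. Linked copies can stick where a lone copy would fall off, using up part of the response in advance.

Successive WASp CRIBs do go to the membrane in untreated HeLa cells, even at low expression, perhaps through phosphoinositide binding. That probably leaves less room for depletion, so a modest activator could miss our cutoff and be written off.

I won't sign yet. I'll ask for dimericTomato carrying one CRIB, with CRIB–mCherry–CRIB as the reserve. Both lessen the resting rim without guaranteeing its absence, and both outperform a single domain. We'll compare them with free fluorescent protein before stimulation, then recruit ITSN1 as a known activator. The dimer should lose about 30% of its cytosolic signal. If it does, without a strong starting rim, the five candidates can go ahead.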